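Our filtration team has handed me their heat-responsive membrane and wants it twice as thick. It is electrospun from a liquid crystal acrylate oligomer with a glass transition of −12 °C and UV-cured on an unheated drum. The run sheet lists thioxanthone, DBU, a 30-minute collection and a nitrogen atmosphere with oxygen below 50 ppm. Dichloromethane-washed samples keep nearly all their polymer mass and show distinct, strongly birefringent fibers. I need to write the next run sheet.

The nitrogen atmosphere is the entry that catches my eye. With an acrylate this soft, I would otherwise be thinking about gel time. In air, oxygen consumes radicals, and fibers can fuse or lose their orientation while they wait to crosslink. A collector near 50 °C can help there, apparently by accelerating the cure more than the flow.

Here there is almost no oxygen to hold the reaction back. The washed samples agree, since the polymer stays put, the fibers remain separate and their alignment survives. They are already gelling soon enough, and I have no reason to expect a warm drum to improve them.

So this is a routine thickness change. I will keep the drum unheated and leave the solution, purge, lamp and speed as they are. I will collect for 60 minutes, measure the thickness and adjust the time, because deposition can slow as a mat builds up. Then I will do our normal wash and look at both faces by electron and polarized microscopy, to make sure that the later layers match the early ones.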